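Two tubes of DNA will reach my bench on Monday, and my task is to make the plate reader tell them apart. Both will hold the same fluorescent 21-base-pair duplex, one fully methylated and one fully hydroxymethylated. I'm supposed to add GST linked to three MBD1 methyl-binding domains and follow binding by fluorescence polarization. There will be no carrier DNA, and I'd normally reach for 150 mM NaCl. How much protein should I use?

I can't choose the protein concentration until I've chosen the salt. In this kind of polarization assay, with short DNA and nothing competing, the fusion is nearly indifferent to methylation at 150 mM NaCl and selective at 300–400 mM. Adjusting protein alone could waste the week.

I'll put 15 nM of each probe in 20 mM HEPES, pH 7.4, and titrate from low nanomolar to several micromolar fusion at 150, 300 and 400 mM NaCl. If 150 mM separates them well, it stays. Otherwise, 0.5 µM fusion at 300 mM is a workable starting point for this pair.

My benchmate asks, "Can you count on the extra salt? What if the curves still overlap?"

It works for this construct and assay, but results across labs are mixed, which is why I'm running all three concentrations. If none works, I'll check the protein and duplexes, then try less probe, competitor DNA or another construct. Competitor isn't a proven replacement for salt. Once I have a wide gap and a linear response to 0–100% methylated mixtures, I'll fix those conditions.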